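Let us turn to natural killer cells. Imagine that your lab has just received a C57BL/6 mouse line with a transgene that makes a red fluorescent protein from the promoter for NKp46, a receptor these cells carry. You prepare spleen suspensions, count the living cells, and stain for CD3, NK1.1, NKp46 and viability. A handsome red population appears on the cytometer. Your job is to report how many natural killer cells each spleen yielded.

You will want to draw a gate around that red cloud and work inside it. Consider what that assumes. The transgene and the native gene are separate pieces of DNA, and one can be quiet while the other is active. Any natural killer cell that fails to glow would vanish at your first gate, and everything left would still look reassuringly pure.

This happens in CSF1R-eGFP chickens, where about a fifth of splenic conventional dendritic cells are dark or dim despite having the usual amount of surface CSF1R. That estimate is thinly supported, and it cannot tell you the loss in your mice. You have to look.

So start from all live single cells, whatever their colour. Keep those lacking CD3, plot NK1.1 against NKp46, and gate the double-positive cluster. Divide its events by your live singlet events, then multiply by the viable cells recovered. That is the number you report.

Now open the red channel within that cluster, and let a non-transgenic littermate show you where background ends. Record the labelled percentage for each mouse. It tells you how well your reporter works, and the unlabelled cells stay in your count.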